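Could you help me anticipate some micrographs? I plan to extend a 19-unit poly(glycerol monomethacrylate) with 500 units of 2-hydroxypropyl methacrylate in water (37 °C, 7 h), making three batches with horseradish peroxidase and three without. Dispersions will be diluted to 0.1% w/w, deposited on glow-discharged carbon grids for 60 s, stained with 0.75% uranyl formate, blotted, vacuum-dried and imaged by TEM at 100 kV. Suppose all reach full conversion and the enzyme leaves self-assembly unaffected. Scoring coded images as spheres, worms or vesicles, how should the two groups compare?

Negative staining grew up around proteins and viruses, and relies on objects surviving dilution, adsorption and drying. Soft assemblies can fail that test by rearranging or forming a film, and short PHPMA blocks do change morphology with temperature. At 500 units, though, the block is very insoluble and exchanges chains slowly, and it becomes glassy on drying. A minute on a grid and brief exposure to acidic stain are unlikely to turn one class of particle into another. Vesicles may flatten or buckle, distorting their dimensions, but should remain recognizable.

Thick walls could also make some vesicles look like solid spheres. To change a batch's score, this would have to hide the lumen in most particles, whereas rims, folds and collapsed centres should usually reveal it. Count those as vesicle features.

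With only 19 stabilizer units against 500 core units, packing strongly favours bilayers, and such a short stabilizer should do little to prevent the fusion needed to form them. I expect both groups to score predominantly as vesicles, probably polydisperse and roughly a few hundred nanometres across, with few worms or true spheres and no systematic difference between batches with and without peroxidase.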